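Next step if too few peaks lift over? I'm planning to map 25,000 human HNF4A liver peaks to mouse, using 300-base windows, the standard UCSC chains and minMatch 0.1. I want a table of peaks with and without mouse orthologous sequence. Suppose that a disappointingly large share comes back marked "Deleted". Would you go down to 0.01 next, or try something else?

Best answer. Consider which stage that setting controls. You would be relaxing a cutoff applied to a list of matches that somebody else's search has already compiled. Whenever candidates are found first and judged afterwards, gentler judging cannot bring back those that the search never kept. A search with other rules may well have kept them.

Your list is the chain file, and "Deleted" means only that those chains lack the region. Those peaks will stay unmapped at 0.01. If you take their persistence as proof that mouse lacks the sequence, your "without" column will be too big, and you'll never examine those sites for mouse binding.

Leave minMatch at 0.1 and add a multispecies alignment that wasn't made from those chains, such as Ensembl EPO for mammals. Get the coordinates onto matching assemblies, query all your peaks, and count a success whenever one or more bases sit opposite a mouse base. Don't be put off if EPO's total is no better than liftOver's, because the two lose different peaks. Check the neighbouring genes for a sample of the newly placed ones, as some may be false alignments.

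Then put a peak in the "without" column only when both sources fail. With A and B successes from the two sources and C in common, that column holds 25,000 − (A + B − C) peaks.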